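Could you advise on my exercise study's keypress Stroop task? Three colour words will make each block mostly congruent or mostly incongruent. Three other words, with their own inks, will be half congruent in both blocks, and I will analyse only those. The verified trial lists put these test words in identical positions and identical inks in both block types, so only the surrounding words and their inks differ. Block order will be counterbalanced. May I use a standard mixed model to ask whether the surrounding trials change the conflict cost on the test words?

Yes, use the standard model on the test words. Fit their correct response times with `congruency * block_type`, allowing for variation between participants, and take the interaction as your answer.

An extra term is needed when blocks differ in how often a word requires the same response as at its previous appearance. Such matches speed responses, and in ordinary mostly congruent blocks they fall mainly on congruent trials. In first blocks of the three-colour keypress Stroop task, adjusting for them eliminates the block difference in conflict cost. That finding is not uniform across labs, which is why anyone with unbalanced lists should compare models with and without the term.

Your test words have the same inks in the same positions under both conditions. Their match rates, and the distances back to their previous appearances, are therefore identical for each trial type. Whatever produces the matching benefit, those histories give neither block an advantage. Run the lists as written, and report the interaction with its confidence interval as the effect of the surrounding trials.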